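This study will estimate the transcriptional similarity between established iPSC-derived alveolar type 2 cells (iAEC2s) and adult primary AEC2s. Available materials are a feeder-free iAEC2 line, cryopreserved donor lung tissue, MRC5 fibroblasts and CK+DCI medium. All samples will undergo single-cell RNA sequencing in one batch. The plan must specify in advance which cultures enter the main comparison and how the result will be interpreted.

Only feeder-free iAEC2s will enter the main comparison. Although primary organoids require MRC5 support, extending it to iAEC2s would bias similarity downward, because SFTPC declines and a KRT17-positive transitional population appears within a week.

Primary cocultures will begin near day −21 and iAEC2s near day −7, giving comparable confluence on day 0. We will calculate Pearson correlations against cultured and uncultured donor cells over about 3,000 variable genes, without attributing differences solely to origin.

Because support for the feeder effect is limited, a one-week coculture pilot will measure both markers.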